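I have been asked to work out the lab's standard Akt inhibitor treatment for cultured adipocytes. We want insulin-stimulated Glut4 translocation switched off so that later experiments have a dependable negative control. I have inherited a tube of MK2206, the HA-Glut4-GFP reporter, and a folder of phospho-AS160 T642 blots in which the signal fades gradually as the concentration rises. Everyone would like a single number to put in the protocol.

What must my number guarantee? It has to stop Glut4 moving, and the folder cannot tell me that. Translocation can be abolished with much of the T642 signal intact, so picking the emptiest lane would commit us to excess drug.

I need a functional curve. I'll starve cells for two hours and give vehicle or 0.01–10 µM MK2206 in half-log steps for an hour, followed by 30 minutes with or without 1 nM insulin. Then I'll stain HA without permeabilizing and measure background-corrected HA/GFP in about 50 cells per condition, on three separate occasions.

At each dose, I'll divide the insulin-induced increase by the increase in vehicle. I'm fixing my tolerance now at 10%, and the lowest dose that passes is my candidate. I expect roughly 1 µM.

Could that block be off-target? Healthy-looking cells won't settle it. I need near-endogenous levels of resistant Akt2-W80A to restore the response at that dose, while changing nothing without drug.

Not every lab sees this mismatch, so I'll run matching blots to check ours, with no band cutoff.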